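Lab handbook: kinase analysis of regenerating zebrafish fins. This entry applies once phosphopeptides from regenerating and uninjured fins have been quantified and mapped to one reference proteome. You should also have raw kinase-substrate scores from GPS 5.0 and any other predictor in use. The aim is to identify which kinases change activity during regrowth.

1. Keep known phosphosites and split predictions by tool and kinase class, because each responds differently to filtering.
2. Generate low, medium and high stringency sets. Never default to high: human GPS tyrosine sets become less distinct from 15% to 4% false-positive rate. That direction needs remeasuring in zebrafish.
3. At each level, count kinases sharing at least half their combined sites with another kinase (Jaccard index ≥ 0.5). This is the decisive measurement, since similar sets give similar enrichment results.
4. Plot those pairs as a network. Paralogs are expected to cluster, but GPS tyrosine models can also connect distant families.
5. Bin sites by database listings, and compare high-stringency kinases per site between neighbouring bins using Kolmogorov-Smirnov tests. An upward trend suggests that top scores favour familiar sites, a possible but unconfirmed cause of overlap. Sparse fish annotation may weaken this check.
6. Adopt the least overlapping level that preserves adequate coverage, and name unresolved kinases as groups. This makes results distinguishable, although their accuracy still requires experiments.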